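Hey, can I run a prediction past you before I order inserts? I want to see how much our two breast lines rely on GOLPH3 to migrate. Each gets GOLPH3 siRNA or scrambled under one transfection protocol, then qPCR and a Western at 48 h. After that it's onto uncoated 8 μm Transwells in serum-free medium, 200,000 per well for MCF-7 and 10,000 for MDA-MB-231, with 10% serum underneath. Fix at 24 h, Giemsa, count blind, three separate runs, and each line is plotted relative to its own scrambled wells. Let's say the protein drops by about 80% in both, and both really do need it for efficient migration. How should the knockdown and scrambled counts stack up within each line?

The first thing your cells meet is the transfection mix, and both the lipid and the RNA can stress them and slow migration. Your scrambled cells get the same exposure, though, and each line has its own denominator, so that burden is accounted for even if one line is more sensitive. To hide a real dependence, it would have to nearly immobilise the controls, which is unlikely with healthy-looking cells at 48 hours. Sequence-specific off-target effects aren't covered by scrambled, so a second siRNA would strengthen the eventual claim, but they don't alter your prediction.

Next come serum-free medium and a bare membrane. MCF-7 cells cross these poorly, and near-zero control counts would leave no room to see a drop. However, serum from below supplies adhesive proteins that adsorb to the membrane, and your twentyfold higher seeding helps compensate. Even 0.5% crossing would give 1,000 cells per insert. They will be crowded on a 24-well insert, so swab the top thoroughly, since Giemsa also stains cells that never crossed. Both arms share that crowding.

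Knockdown could also reduce growth or survival, lowering counts independently of movement. If you seed equal viable numbers after transfection, 24 hours in the insert should allow only a modest difference, short of substantial cell death. A parallel viability well would show that.

On your assumptions, knockdown wells should have clearly fewer migrated cells than scrambled wells in both lines. With scrambled set to 100%, something like 30 to 70% is a rough expectation, since an 80% protein loss needn't produce an 80% migration loss. MCF-7 will probably be noisier, and the two reductions needn't match. The different seeding numbers don't compromise the within-line comparisons, although I wouldn't use a small gap between them to rank the lines' dependence. Go ahead and order the inserts.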